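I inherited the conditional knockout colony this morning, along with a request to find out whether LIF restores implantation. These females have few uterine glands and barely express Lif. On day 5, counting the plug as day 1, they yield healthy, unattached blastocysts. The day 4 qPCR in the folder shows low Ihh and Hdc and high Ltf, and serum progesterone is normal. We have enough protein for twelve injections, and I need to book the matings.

First I must find out when these uteri become receptive. LIF needs progesterone-primed tissue, and that qPCR suggests a weak response despite normal serum levels. If priming is merely slow, the usual day 4 injection could fail where day 5 would work.

I will compare Ihh, Hdc, Fst and Ltf in day 4 and day 5 knockouts against day 4 controls. If they normalize on day 5, I will inject 50 µg LIF intraperitoneally at 09:00 that day, then score blue dye bands and COX2 around embryos on day 6. Vehicle-treated knockouts get collected alongside, since some may implant unaided. This timing rests on one mutant line, and if my markers never recover, waiting probably won't help.

Attachment won't guarantee decidualization, so I will compare Bmp2 and Wnt4 in day 7 rescues and day 6 controls. If they are low, I can extend priming through diapause in both genotypes. That means ovariectomy on the morning of day 4, 2 mg subcutaneous progesterone daily from day 5, and 25 ng subcutaneous estradiol plus 50 µg LIF on day 9, with decidua examined on days 11 and 13.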